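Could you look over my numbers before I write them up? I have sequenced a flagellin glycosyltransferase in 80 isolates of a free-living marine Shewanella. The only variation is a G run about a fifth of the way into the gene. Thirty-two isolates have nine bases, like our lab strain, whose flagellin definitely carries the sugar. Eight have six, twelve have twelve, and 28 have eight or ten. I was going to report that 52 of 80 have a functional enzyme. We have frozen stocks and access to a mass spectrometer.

For now, report a predicted active fraction of 40% to 65%. Your total of 52 includes twenty isolates whose version of the enzyme has never been shown to work. Six and twelve bases keep the frame, but they remove or add an amino acid, and a transferase can lose detectable activity over a single extra glycine. That knowledge comes from just one enzyme, so yours may be tolerant. Here is how I would find out.

1. Give your spreadsheet one column for reading frame and another for function. Subtract nine, your proven length, from each tract length.
2. Mark the 32 isolates with a difference of zero ON. Mark the 28 that differ by one base OFF, since such an early frameshift will not spare the protein.
3. Mark the twenty that differ by three "in frame, function unresolved". This is the change that matters most. If your software demands zeros and ones, leave their cells empty.
4. Calculate the lower limit from the ON isolates alone, 32/80, and the upper limit from ON plus unresolved, 52/80.
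5. Revive several independent six-base isolates and several twelve-base isolates, together with your lab strain and a frameshifted control. Sequence the run from the very cultures you harvest, because it can change during growth.
6. Look for the sugar on flagellin by mass spectrometry. Antibody tests on whole cells can miss a target covered by nearby sugars. Accept a negative only if you detect the flagellin itself, as its expression may vary independently.
7. Judge the two lengths separately. A length becomes ON if the sugar is consistently there and OFF if it is consistently undetectable. Mixed results within one length should send you to the other glycosylation genes.

If both lengths work, your 65% stands. If neither does, the figure is 40%.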